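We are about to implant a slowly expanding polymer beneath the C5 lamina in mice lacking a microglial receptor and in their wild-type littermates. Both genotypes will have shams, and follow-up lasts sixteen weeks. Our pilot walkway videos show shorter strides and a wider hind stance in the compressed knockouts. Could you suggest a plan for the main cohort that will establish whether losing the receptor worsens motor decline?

Base your motor ranking on endpoint swimming and rotarod, and measure nociception whenever you record gait. The knockout could spare motor pathways while increasing pain. Mice guarding their paws can produce the footprints you describe, so the walkway could put your genotypes in the wrong order.

1. Test everyone, including shams, before surgery and every two weeks. Allow an hour to acclimatize, then apply a 0.4 g von Frey filament ten times per paw and count withdrawals. Omit mice with more than two baseline withdrawals from pain analyses. Average three tail flick latencies too, because thermal differences can emerge weeks earlier.

2. At week sixteen, film swimming at 25–30°C, which takes weight off the paws. Divide distance by time for continuous swims that avoid the walls.

3. Withhold the rotarod until the endpoint, as a precaution against training acting as rehabilitation. Give five days of low-speed training, 30 minutes daily. Average three trials accelerating from 3.5 to 35 rpm, capped at 500 seconds. If every sham reaches the cap, use sham swim speeds to look for underlying genotype differences.

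4. Confirm that withdrawal differences are sensory, since weak mice may withdraw less. If feasible, stimulate the sural nerve under anesthesia at increasing currents and record lumbar dorsal horn field potentials. Compare both thresholds and amplitudes, as only amplitude may differ.

5. Express swimming and rotarod relative to each genotype's shams, and present pain and gait separately. If knockouts perform better but are more sensitive, their poor gait suggests guarding. If they perform worse on both tests, a real motor deficit is supported.

The evidence that pain causes such gait changes is sparse, indirect and confined to female mice. Look for gait changes preceding the expected motor onset, and repeat the walkway under a non-sedating analgesic to test the explanation.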